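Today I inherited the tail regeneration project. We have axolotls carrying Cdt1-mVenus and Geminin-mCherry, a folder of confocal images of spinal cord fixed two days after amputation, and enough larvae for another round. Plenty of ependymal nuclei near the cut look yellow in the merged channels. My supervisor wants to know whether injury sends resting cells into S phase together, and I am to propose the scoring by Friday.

What does yellow actually tell me? With this reporter, green returns before division, so a cell is yellow at G1/S and once more at G2/M and through mitosis. If I call them all G1/S, I inflate that class by every cell in the second window. The old images can only support "G1/S or G2/M."

The two groups differ in whether they have just copied their DNA, so I need EdU. An hour would be useless, as neither group is doing much replication. The exposure has to reach back to when today's G2/M cells were still in S. With G2 plus M near 9 hours in the cord, I'll try the last 14 hours before fixation. I must also keep it short enough that labeled daughters don't arrive at another G1/S.

At the microscope I'll mark condensed mitotic figures first. Then green alone means G0/G1, and red alone means S/G2. Yellow without EdU is G1/S, while yellow with EdU is G2/M. Dark nuclei stay unassigned, and more than a few would send me looking for silencing or lost signal. My G1/S fraction is the yellow fraction times the share of yellow nuclei lacking EdU.

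I'll trust the pulse if it labels mitoses and most red nuclei while leaving nearly all green ones blank. Blank mitoses mean I go longer, and many labeled green nuclei mean I go shorter.

One day's count can't show synchrony or rate, so I'll sample uncut larvae and then daily for six days. I'm looking for a passing G1/S peak as G0/G1 falls, ahead of rises in S/G2 and mitosis. At such a peak nearly all yellow cells may really be G1/S, but I can't assume that for my controls.

Experience elsewhere is mixed, and our line might behave differently. I'll film some cultured cells from one division to the next to check the color order.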